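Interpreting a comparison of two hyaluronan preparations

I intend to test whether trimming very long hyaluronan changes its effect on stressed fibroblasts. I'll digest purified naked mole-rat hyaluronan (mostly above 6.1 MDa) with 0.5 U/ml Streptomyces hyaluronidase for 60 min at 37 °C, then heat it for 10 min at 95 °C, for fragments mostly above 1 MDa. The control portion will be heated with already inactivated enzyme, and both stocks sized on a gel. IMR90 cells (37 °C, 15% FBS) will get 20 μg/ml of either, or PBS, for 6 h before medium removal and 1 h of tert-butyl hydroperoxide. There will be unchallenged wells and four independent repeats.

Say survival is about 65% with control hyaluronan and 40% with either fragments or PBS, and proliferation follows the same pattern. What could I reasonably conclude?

Both portions come from one purified stock, receive the same enzyme protein and heating, and are applied at the same mass concentration. Any co-purified material is therefore shared, and Streptomyces hyaluronidase is specific for hyaluronan. The meaningful difference between them is chain length, which your gel checks directly.

The gel describes the stocks, though, so it is reasonable to wonder whether the chains stay that long on the cells. To undermine the comparison, breakdown would have to be fast enough to erase much of the size difference within six hours. That is unlikely. Serum hyaluronidase works best at acidic pH and has little activity in neutral medium, and a fibroblast monolayer should turn over only a small part of a 20 μg/ml supply in that time. The added enzyme has been heat-inactivated, and the medium is removed before the oxidant arrives. Moreover, any shortening of the control chains would make them more like the fragments, which would shrink the survival gap. It would not readily explain a 25-point advantage for the longer material.

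Removing the medium also makes bulk scavenging of peroxide an unlikely explanation, and points to an effect on the cells or their surface coat during pretreatment. The unchallenged wells will show whether either preparation changes baseline survival or growth, and the matching proliferation pattern suggests that the extra survivors remain functional.

Provided the four repeats agree, you could reasonably conclude that pretreatment with very long naked mole-rat hyaluronan protects IMR90 cells against tert-butyl hydroperoxide, and that this protection depends on chain length. At 20 μg/ml, trimming the polymer removes the detectable benefit, taking survival from about 65% to the PBS level of 40%, even though the fragments are still mostly above 1 MDa.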